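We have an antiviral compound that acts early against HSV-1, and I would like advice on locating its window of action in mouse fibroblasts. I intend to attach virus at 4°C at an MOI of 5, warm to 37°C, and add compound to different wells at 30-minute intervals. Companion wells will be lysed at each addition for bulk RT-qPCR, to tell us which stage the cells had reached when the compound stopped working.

Each addition would hit cells at several stages, making a sharp window look gradual. Stricter control of entry is unlikely to rescue this, since cells seem to diverge substantially after viral DNA arrives in the nucleus.

1. Pilot 39°C against 37°C, as the higher temperature is your best means of narrowing onset. Use about 20 infectious units per cell, which shortens the wait from earliest to median onset even though 5 infects nearly everything.
2. Allow attachment for 60 minutes at 4°C with rocking every 15, then give one cold PBS wash. In small chambers, follow one volume of ice-cold medium immediately with four at 42°C, and maintain 39°C from that moment.
3. Follow a few hundred reporter-expressing nuclei per well at ten-minute intervals and compare onset interquartile ranges across replicates. Verify with a native gene, because behavior of a heat-responsive reporter in Vero cells may not transfer to fibroblasts.
4. If onset tightens, run the series with prewarmed compound, plus vehicle controls and uninfected wells at 39°C. Confirm that the compound still works at that temperature.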